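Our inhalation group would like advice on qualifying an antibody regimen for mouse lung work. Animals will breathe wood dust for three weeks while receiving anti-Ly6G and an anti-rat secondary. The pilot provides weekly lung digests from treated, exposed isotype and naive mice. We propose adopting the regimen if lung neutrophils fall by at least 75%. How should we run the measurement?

First find out whether your exposed controls contain appreciable numbers of Siglec-F+ neutrophils. In the nose, these can stay depleted for weeks while Siglec-F− neutrophils respond inconsistently. Support for that pattern is thin, labs disagree, and dusty lungs may behave differently, so use the pilot to test it.

Inject fluorescent anti-CD45 intravenously shortly before harvest, because around half of the lung's Siglec-F− neutrophils may be inside vessels. Stain surface markers, then detect Ly6G after fixation and permeabilisation to get around masking by the treatment antibody. Select live, single CD11b+ Ly6G+ leukocytes lacking the intravenous label, without excluding CD11c+ cells. Set the Siglec-F boundary with a fluorescence-minus-one sample.

Most importantly, apply your 75% criterion to each subset at every harvest. Percent depletion is 100 × (1 − T/C), where T and C are that week's mean absolute counts in treated and exposed isotype mice. Give confidence intervals too. A pooled figure could fail a regimen that clears one population, or pass one that spares a minority. If controls have hardly any Siglec-F+ neutrophils, splitting adds little.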